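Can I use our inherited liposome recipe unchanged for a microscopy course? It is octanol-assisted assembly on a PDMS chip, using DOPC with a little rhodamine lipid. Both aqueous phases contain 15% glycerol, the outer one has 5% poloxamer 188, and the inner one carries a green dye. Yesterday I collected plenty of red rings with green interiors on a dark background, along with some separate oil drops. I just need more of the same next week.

Yes, keep it. The concern with 5% poloxamer arises in glycerol-free preparations, where vesicles can pop while shedding octanol. Even there, outcomes vary widely between labs for unknown reasons, so people should test dye retention and try 0.1% w/v only if they see rupture. Your solutions contain glycerol, and such recipes can work well at 5%. Green interiors against darkness show that yours does, and the loose drops are simply shed oil. Run it as usual, and look at an aliquot under fluorescence before class.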